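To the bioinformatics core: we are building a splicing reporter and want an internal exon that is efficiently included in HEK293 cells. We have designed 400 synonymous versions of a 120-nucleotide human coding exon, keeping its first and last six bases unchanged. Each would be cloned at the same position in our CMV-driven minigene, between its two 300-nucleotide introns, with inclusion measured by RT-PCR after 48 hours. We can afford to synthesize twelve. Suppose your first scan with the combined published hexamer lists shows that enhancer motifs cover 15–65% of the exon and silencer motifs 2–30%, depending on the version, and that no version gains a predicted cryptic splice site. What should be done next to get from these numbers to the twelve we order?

Your versions span a wide range on both measures, so the scan does distinguish them. The question is whether those differences are likely to mean anything in your reporter.

Hexamer lists largely describe what helps or hinders recognition of short internal exons in human cells, often in transfected minigenes. Yours is an internal exon of ordinary length, between workable introns, in a human line. I see little here that asks the lists to do an unfamiliar job.

Recoding could damage the splice sites, but you have preserved six bases at each end and kept the introns constant. It could create competing sites, but none is predicted. Differential decay could distort the inclusion measurement, yet 120 nucleotides preserves the frame on skipping, and synonymous changes add no stops in that frame. Codon effects on stability and altered RNA folding remain possible, though neither seems strong enough to justify another selection model.

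Pooling lists does make coverage a rough measure, since weak and strong motifs count alike and overlapping hits blur together. That argues against trusting small differences in rank. It matters much less when you are picking the best few percent from such a broad spread. The more practical danger is choosing near-identical sequences that all share one unrecognized silencer. And since you want a well-included exon, spending synthesis slots on predicted poor performers would buy you little.

I would rank all 400 by enhancer coverage minus silencer coverage, break close ties in favor of fewer silencers, and order twelve from the top. As the one precaution, skip any version that is nearly identical to one already chosen and take the next instead. Then let your planned RT-PCR pick the winner. I am fairly confident that this set will contain an efficiently included exon, provided the shared splice sites are reasonably strong, but much less confident that the highest scorer will be the best.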